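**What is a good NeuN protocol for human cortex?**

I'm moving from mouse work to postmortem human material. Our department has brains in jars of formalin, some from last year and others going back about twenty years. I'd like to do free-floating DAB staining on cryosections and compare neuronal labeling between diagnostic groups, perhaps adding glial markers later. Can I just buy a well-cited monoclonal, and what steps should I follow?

Your choice of antibody matters more than anything else here, and citations won't settle it. Two monoclonals against NeuN can behave quite differently after long fixation. Abcam's rabbit ab177487 handles year-old tissue but is liable to show almost no neurons once storage reaches five years. The mouse antibody ab104224 can cover your whole range, with some fading. Differences in epitope masking might explain this, but that is unproven.

Try the following on your newest and oldest specimens before committing the rest:

1. Cut sections at 50 μm.
2. Transfer them to tubes containing 10 mM citrate and 0.05% Tween 20, pH 6.0. Stand the tubes in boiling water for 20 minutes, then on ice.
3. Quench endogenous peroxidase and soak for one hour in 50% ethanol.
4. Block with 10% goat serum plus 1% albumin for two hours.
5. Leave in ab104224, initially at 1:5,000, for 18 hours at room temperature.
6. Incubate for one hour in 1:200 biotinylated anti-mouse IgG and another in avidin-biotin complex, washing between reagents.
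7. Watch both specimens develop in glucose oxidase-nickel-DAB. Pick a time that suits both, usually around ten minutes, and keep it for the entire series.

Good staining shows nuclei and a little cytoplasm right across the gray matter. If the old specimen alone comes out blank, change antibodies before concluding that it has lost neurons. Cresyl violet will show whether they are there, although it fades too and cannot calibrate intensity.

For your comparison, select groups with similar times in the jar, or make that time a covariate. NeuN and Iba1 generally decline with storage, while GFAP can go up, so treat each separately.

The support for this advice is narrow, mainly prefrontal cortex, and other labs' findings are mixed, particularly for GFAP. Check your own collection by imaging at constant settings and regressing each donor's mean intensity on fixation years.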